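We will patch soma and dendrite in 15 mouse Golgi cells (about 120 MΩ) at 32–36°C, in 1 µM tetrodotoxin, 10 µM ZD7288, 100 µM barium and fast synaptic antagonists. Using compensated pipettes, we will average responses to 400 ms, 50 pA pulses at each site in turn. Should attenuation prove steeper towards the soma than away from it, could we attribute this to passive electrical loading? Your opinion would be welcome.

The cocktail leaves calcium channels and many voltage-gated potassium channels available, so the size of the voltage excursion matters. At the soma, 50 pA across 120 MΩ gives about 6 mV. The dendritic injection site will move further, perhaps 10–20 mV as a rough estimate. From a normal resting potential, such steps should recruit little of the remaining conductance, particularly if hyperpolarising, and the main sources of subthreshold nonlinearity (sodium, HCN and inward rectifier currents) are already suppressed. Any residual current is unlikely to create a substantial directional difference.

So yes, steeper attenuation towards the soma can be attributed to passive loading. Current injected into a thin dendrite produces a large local voltage, which falls sharply as the soma and other branches draw current away. Outward spread meets only a small load and sealed ends, so little voltage is lost. In a linear cell, transfer resistance is equal in both directions, and the ratio of the two steady-state attenuation factors equals the ratio of dendritic to somatic input resistance. Your paired recordings will give both quantities directly.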